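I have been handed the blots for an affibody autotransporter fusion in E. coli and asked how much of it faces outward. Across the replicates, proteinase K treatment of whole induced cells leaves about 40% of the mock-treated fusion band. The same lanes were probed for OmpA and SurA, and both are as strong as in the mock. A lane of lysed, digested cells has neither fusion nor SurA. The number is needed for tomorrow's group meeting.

Ordinarily I would read band loss as exposure, which goes wrong when a fusion makes the envelope leaky. Internal protein can then drop by about half while OmpA looks fine. That would show up as loss of a soluble periplasmic protein, though, and SurA is fully retained in these very cells. The lysate lane shows that the enzyme can digest it, too. Leakage therefore matters little, and the ordinary calculation stands: 1 − 0.40 = 0.60. I will report roughly 60% exposed, noting that densitometry is semi-quantitative.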